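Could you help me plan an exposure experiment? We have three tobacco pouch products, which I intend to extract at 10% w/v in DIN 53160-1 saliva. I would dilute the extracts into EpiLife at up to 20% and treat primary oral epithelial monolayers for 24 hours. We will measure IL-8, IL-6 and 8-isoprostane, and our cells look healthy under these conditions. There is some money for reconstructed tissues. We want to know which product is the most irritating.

Spend your first plates on saliva without any product. Although your recipe contains no protein, 5–20% can raise IL-8 dose-dependently in these cells, up to about 15-fold, with viability unchanged. Comparing extracts with medium could therefore create an apparent product effect or bury a real one.

1. Consider full-thickness tissue with complete saliva, containing mucin and enzymes. It is more physiological and tends to show no consistent IL-8 background. It still needs blanks, because IL-6 can fall and undiluted complete saliva can nearly double 8-isoprostane. Complete saliva also raises IL-8 in monolayers, so switching recipe alone will not rescue them.
2. Titrate blanks for all three markers. Give monolayers 1, 2.5, 5, 10 and 20% against medium. Give tissues 20–100% apically against buffer, and leave some air-exposed, since liquid itself changes responses.
3. Read pilot supernatants neat, 1:5 and 1:25, then set ELISA dilutions by condition.
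4. Fix a tolerance beforehand from control variability. Calculate blank/control and take the highest percentage that passes for every marker. This is the decisive step, because it settles recipe, percentage and model together. If nothing passes, change the model or extract in medium. Adjusting calcium or osmolality is unproven, as the cause is unknown.
5. Measure nicotine and nitrosamines if you alter the extraction. Tripling pouch loading may deliver less than triple the nicotine, and complete saliva may recover about a third less nitrosamine.
6. Top up every dose with blank saliva to the same total percentage. Rank products by extract/matched blank, and also report absolute concentrations and blank/control.
7. Verify that a known inflammatory stimulus gives a clear response in your chosen vehicle, then repeat with other donors.

These magnitudes rest on little evidence, and the tissues' sensitivity to products is unestablished, so let your own pilot decide.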